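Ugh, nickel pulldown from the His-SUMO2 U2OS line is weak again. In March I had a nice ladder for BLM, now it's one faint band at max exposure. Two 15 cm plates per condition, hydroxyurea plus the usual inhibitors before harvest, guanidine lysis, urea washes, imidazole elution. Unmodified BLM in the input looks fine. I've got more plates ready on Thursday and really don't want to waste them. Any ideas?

I would suspect the buffers or resin first, then loss of His-SUMO2 expression. Before Thursday, blot leftover input and eluate for His, alongside March material if possible. A good input smear with a poor eluate implicates the pulldown, while a weak input points to the cells.

1. Remake the buffers and check pH on the day, using fresh urea. Bind at pH 8 with no more than 10 mM imidazole, keep washes at pH 6.3 or above, and elute with 200 to 250 mM. Use fresh resin, and check your inhibitors for EDTA, which strips nickel.

2. If His-SUMO2 has dropped, thaw an early passage under selection.

3. If total conjugates recover well, make fresh hydroxyurea and confirm the response with phospho-CHK1. Compare the inhibitors and BLM antibody lot with March too. If those inhibitors include MG132, use a fresh aliquot, since losing its activity could shrink the ladder.

If this is unresolved by Thursday, treat the plates, wash in cold PBS with fresh 20 mM NEM, and snap-freeze the pellets. They will keep at −80 °C while you test the pulldown on a spare plate.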